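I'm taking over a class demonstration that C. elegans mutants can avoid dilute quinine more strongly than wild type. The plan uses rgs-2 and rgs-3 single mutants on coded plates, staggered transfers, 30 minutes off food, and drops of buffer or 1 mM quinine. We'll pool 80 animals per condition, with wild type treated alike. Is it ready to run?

Students might see what they expect, but the coding covers that.

The lone waiting time needs more thought, because an interval that suits fast subjects can make slower ones look useless. Some drug patches that work in rats deliver almost nothing to minipigs when removed equally soon. Likewise, the rgs-2; rgs-3 double mutant looks insensitive at 30 minutes and needs 45–60 to come round, so comparing it calls for a time course.

That trap requires a strain that isn't ready by the deadline. My list has only the two singles, and 30 minutes with 1 mM quinine is exactly where both are known to be hypersensitive. I'll run the plan as written.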